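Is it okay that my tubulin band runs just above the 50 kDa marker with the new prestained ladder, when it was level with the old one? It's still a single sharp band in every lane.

Yes, that's fine. Tubulin normally runs at about 50 to 55 kDa, and prestained markers are only approximate because the attached dye changes how they migrate. Small shifts between brands, or even lots, are routine, and a single sharp band in every lane is just what you want. Your quantification is unaffected, so carry on.

A few things help when changing ladders:

- Use the manufacturer's chart for your gel and buffer, since the same marker can have different apparent sizes in Tris-glycine and Bis-Tris systems.
- If you cut membranes by the markers, leave extra room the first time, because your other targets may also sit slightly differently against the new ladder.
- Note which ladder you used for each blot, and label figures with the marker positions as they actually ran.

If you have some old ladder left, run it beside the new one on your next gel for a handy comparison with earlier blots.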